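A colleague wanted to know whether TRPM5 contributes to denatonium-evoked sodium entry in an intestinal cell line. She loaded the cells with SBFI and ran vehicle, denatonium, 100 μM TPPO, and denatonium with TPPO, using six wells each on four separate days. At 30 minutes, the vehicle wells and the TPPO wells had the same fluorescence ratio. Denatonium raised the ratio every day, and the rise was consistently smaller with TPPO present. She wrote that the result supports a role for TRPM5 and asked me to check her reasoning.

The usual approach is to read a smaller signal under a blocker as channel inhibition, and it fails when the blocker moves the signal by itself. In HGT-1 gastric cells, 500 μM TPPO alone raises the SBFI signal about as much as 3 mM caffeine. The pair gives roughly double the response, although silencing TRPM5 removes most of caffeine's effect. Nicotine lowers resting sodium there, and 9-phenanthrol overlaps the dye's spectrum, so knockdown has to be the primary test.

Her TPPO wells, however, matched vehicle. At this dose in these cells, there is no baseline shift to confuse the comparison, and she can finish the ordinary analysis.

1. For each well, calculate R, the ratio of emission at 500 nm under 340 nm and 380 nm excitation, at 30 minutes.
2. Average the six wells for each condition within each day.
3. Calculate the unblocked response as R(denatonium) − R(vehicle).
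4. Calculate the blocked response as R(denatonium with TPPO) − R(TPPO). Here, subtracting vehicle would give the same answer.
5. Calculate fractional inhibition as 1 − blocked response/unblocked response. Report its mean and spread across the four days, treating each day as one replicate.
6. As with any SBFI assay, confirm that the rise disappears in sodium-free buffer and is absent with a stimulus that uses another pathway.

She should describe the result as inhibition of the SBFI response, since a percentage change in fluorescence is not the same percentage change in sodium. She should also show all four conditions in the figure, so that readers can see the steady baseline.

Her conclusion stands as written. A reproducible reduction at a blocker dose that leaves the resting signal unchanged supports a contribution from TRPM5, and she has no need to redesign the experiment.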